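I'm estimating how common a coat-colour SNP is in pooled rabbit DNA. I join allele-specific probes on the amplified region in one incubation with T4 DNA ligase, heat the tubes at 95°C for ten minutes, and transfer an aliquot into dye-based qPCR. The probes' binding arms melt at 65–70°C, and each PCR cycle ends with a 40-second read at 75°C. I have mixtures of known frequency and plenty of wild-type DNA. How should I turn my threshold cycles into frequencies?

The natural first choice is a standard curve with wild-type controls, and that is right for your experiment.

A long read deserves suspicion in real-time ligase chain reaction, where a thermostable ligase is present throughout cycling. There it appears to make false joins during the read, even above the probes' melting temperatures, and those products mask rare alleles. Your T4 ligase is destroyed by the 95°C treatment before qPCR starts. Nothing can ligate during your reads, so keep your program and probes.

1. Use equal amounts of amplified DNA for pools, standards and controls. Take them all through the same ligation, heating and qPCR.
2. Run replicate standards spanning the frequencies you expect, along with about 25 wild-type samples. Include no-ligase and no-template controls, and inspect melt curves for unintended products.
3. Fit the standards' threshold cycles to Ct = a + b × log10(frequency), using the range over which the response is linear.
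4. Calculate the mean m and standard deviation s of the wild-type Cts. These capture background from the initial ligation and from PCR. The detection limit is 10^((m − 3s − a)/b), and the quantification limit is 10^((m − 10s − a)/b). If wild-type wells seldom cross threshold, establish the limits with replicated low-frequency mixtures instead.
5. Convert each pool's mean Ct using frequency = 10^((Ct − a)/b).
6. Check the whole procedure on independently prepared genomic mixtures. A regression of estimated on true log frequency should give a slope close to one and an intercept close to zero.

Report a number for pools above the quantification limit and within the calibrated range. Describe those between the two limits as detected but not quantifiable, and those below the detection limit as not detected.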